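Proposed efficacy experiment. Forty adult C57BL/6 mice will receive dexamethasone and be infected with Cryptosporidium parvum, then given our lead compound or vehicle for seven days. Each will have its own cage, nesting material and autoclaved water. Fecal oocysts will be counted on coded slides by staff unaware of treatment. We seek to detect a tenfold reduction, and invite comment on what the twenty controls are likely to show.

Reviewers often query observer bias in oocyst counts, but the coded slides dispose of that. My comment concerns a design choice that is also a biological condition. Keeping subjects apart stops them from influencing one another, which simplifies the statistics, but it also changes the environment in which the response develops. The familiar behaviour of a model cannot be assumed to survive that change.

For this infection, the direction is known: mice caged alone shed less. Stress, body temperature and re-exposure from cagemates are all untested explanations. I would expect eleven or twelve of your controls to shed detectably, compared with eighteen or nineteen in groups of four. Output could be several to tens of times lower, though the evidence for that range is sparse. Housing alone might thus remove as much shedding as you hope the compound will, leaving a further tenfold fall hidden below the detection limit.

Because single housing can undermine the control arm, I recommend rewriting the paragraph around ten cages of four, with five randomly assigned to each treatment. Individual records can still be had by marking the mice and holding each in a clean beaker for about ten minutes per collection. Take shedding and variance estimates from a pilot housed the same way. Inflate the independent-animal sample size by 1 + 3ρ for several values of the within-cage correlation ρ, and request more cages if five per arm fall short. State that efficacy will be assessed, with cage in the model, only after control shedding is confirmed.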